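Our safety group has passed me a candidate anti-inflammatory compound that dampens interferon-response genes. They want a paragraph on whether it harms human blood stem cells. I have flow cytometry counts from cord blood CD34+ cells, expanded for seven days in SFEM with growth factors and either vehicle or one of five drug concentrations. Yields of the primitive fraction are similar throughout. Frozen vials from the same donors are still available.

So far I can only write that no defect appeared in SFEM. With mouse cells, albumin-containing media promote differentiation and inflammatory cytokine output, and can conceal a need for basal interferon signaling even when the dose goes up. Whether human cells behave this way is unestablished, but this compound acts on that very pathway. The decisive check is a repeat in low-inflammation polyvinyl alcohol (PVA) medium.

First, I need an albumin-free PVA formulation validated for human cells, since the mouse recipe may not sustain them. Each thawed donor sample gets split four ways, into drug and vehicle in each medium. I will exchange two-thirds of the volume, with fresh drug, every two to three days.

Next, I will titrate in PVA for the lowest active concentration, add another inhibitor of the same target, and include a control that suppresses growth in both media. Lineage markers and secreted CCL5, IL-1β and IFN-β will show whether I have actually lowered the inflammatory background.

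On days 3 and 7, I will use counting beads with a human panel such as CD34+CD45RA−CD90+EPCR+, because frequencies alone can disguise a loss. With R as the treated count over the vehicle count, I will test the donor-paired difference log(R in PVA) − log(R in SFEM) against zero. A negative result means SFEM understated the effect.

Then I will probe compensation by adding human IFN-γ to PVA wells with and without drug, titrating from the mouse starting point of 160 ng/ml. Each arm is normalized to its own wells without IFN-γ. I am looking for a gain specific to drug-treated cells, though any rescue may be partial.

Finally, I will measure interferon-response transcripts and unbound drug in both media, since albumin binding could also explain a difference. My paragraph will report each medium separately and leave claims about repopulation until we have xenotransplants.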